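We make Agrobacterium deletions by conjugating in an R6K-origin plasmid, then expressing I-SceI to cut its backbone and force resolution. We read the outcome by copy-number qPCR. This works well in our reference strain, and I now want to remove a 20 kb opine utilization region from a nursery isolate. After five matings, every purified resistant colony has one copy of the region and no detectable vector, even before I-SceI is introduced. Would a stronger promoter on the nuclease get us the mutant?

Every deletion made with a non-replicating donor descends from a cell that first integrated it. Your colonies contain no vector, so more nuclease would have nothing to cut. Confirm this by junction PCR, and check the unmated recipient for native resistance.

I would switch to a plasmid that persists long enough to recombine.

1. Clone 1 kb flanks around a spectinomycin resistance and sfGFP cassette bounded by FRT sites in the same orientation. Use a pVS1 vector without T-DNA borders, carrying sacB, eforRed and another resistance gene outside the flanks.
2. Electroporate and select with spectinomycin. Growth at this stage shows only uptake.
3. Give about eight clones separate overnights in drug-free broth, since going straight to sucrose can cure poorly.
4. Spread on M9 containing spectinomycin and 10% sucrose. Restreak green colonies and reject any that redden, as these retain the backbone.
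5. Verify replacement by PCR from outside both flanks.
6. Remove the cassette using an unstable Flp plasmid, verify loss of that plasmid, and sequence the genome. One FRT site remains.

Experience with this design is limited, so check that it yields true replacements in your isolate before scaling up.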